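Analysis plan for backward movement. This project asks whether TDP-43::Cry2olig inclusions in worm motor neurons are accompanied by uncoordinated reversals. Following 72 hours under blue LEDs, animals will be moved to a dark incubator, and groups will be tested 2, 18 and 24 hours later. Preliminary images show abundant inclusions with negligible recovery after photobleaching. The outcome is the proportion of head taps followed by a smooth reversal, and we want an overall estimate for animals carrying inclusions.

The three sessions will not automatically be pooled. Photobleaching reports exchange over minutes, and inclusions that are still immobile at six hours can be gone at around twelve. Pooling could therefore mix animals that have inclusions with animals that have cleared them.

We will determine eligibility by imaging independent cohorts after 0, 1, 6, 12, 16 and 24 dark hours, which avoids reactivation by repeated imaging. Cry2olig-only cohorts will run in parallel. From counts per 20 micrometers of neurite, we will compute R(t) = [N(t) − D(t)] / [N(0) − D(0)], where N and D are the illuminated and age-matched unilluminated means. Predominantly nuclear fluorescence in intact neurons will confirm clearance.

The primary estimate will use only sessions with R near one and inclusions visible in siblings, provisionally the two-hour session. Comparators will be the dark-kept fusion strain and illuminated Cry2olig-only worms. Later sessions will be reported as recovery, where deficits may reflect previous injury.

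The expected lifetime rests on limited evidence, and results elsewhere are inconsistent, so the analyst must verify these assignments against our curve.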